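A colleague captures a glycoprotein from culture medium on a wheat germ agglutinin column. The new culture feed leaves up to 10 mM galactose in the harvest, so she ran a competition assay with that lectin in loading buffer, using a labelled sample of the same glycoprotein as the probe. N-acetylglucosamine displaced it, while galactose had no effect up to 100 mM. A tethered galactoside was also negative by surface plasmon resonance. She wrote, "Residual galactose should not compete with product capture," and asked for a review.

A competition assay reports only on the sites that hold its probe. That becomes a weakness when someone claims that a sugar does not bind at all. A separate pocket that buries the anomeric hydroxyl would escape both competition and a sensor carrying sugar tethered at that position, so such a claim needs a solution measurement such as calorimetry.

In this case the probe is the product itself. The sites she monitored are the ones responsible for capture, and her conclusion goes no further than those sites. Even if galactose bound elsewhere, it leaves product binding intact at well above the harvest concentration. The response to N-acetylglucosamine shows that her assay could detect displacement.

I approve the conclusion as written and see no need for further affinity measurements. She should load the harvest without a galactose removal step, wash, and elute with N-acetylglucosamine as usual. As with any change of feed, she should compare the product in the load, flow-through and eluate on the first run.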